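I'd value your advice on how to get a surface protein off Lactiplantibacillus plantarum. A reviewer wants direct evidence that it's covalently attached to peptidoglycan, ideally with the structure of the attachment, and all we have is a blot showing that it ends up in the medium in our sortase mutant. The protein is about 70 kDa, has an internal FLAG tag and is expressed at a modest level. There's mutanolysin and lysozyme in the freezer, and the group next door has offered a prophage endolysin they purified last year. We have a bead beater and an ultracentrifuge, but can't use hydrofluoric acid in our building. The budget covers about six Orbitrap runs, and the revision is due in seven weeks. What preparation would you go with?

I'd digest SDS-washed walls with mutanolysin, then use FLAG capture and MS to identify the anchor peptide. Lysozyme works poorly on this species.

- Bead-beat cells from 1 to 2 litres with protease inhibitors. Pellet the walls, boil twice in 4% SDS for 30 minutes, and wash until detergent-free. Skip proteases and hydrofluoric acid.
- Digest overnight at 37 °C with about 500 U/ml mutanolysin near pH 6.
- Blot alongside no-enzyme and sortase mutant controls. Signal that survives SDS and is released by digestion is strong evidence of covalent attachment.
- Clarify, adjust to pH 7.4, capture on anti-FLAG M2 resin, and trypsinize the gel band, including the smear above it.
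- Search for the peptide ending at the sorting motif threonine, allowing single and cross-linked diaminopimelate stems, amidation, sugars and O-acetylation.

Check today that trypsin gives a C-terminal peptide of about 6 to 25 residues, and otherwise choose Glu-C or Asp-N.

Try the endolysin by blot first. If it sharpens the smear, add it, since cutting within or below the stems removes glycan and attached teichoic acid. In that case, also search for stems lacking the first alanine, as it may not cut where its annotation predicts.

Aim for one pilot run by week three, then two replicates and a mutant control, leaving two runs for targeted MS/MS. If yield is limiting, overexpress the protein.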